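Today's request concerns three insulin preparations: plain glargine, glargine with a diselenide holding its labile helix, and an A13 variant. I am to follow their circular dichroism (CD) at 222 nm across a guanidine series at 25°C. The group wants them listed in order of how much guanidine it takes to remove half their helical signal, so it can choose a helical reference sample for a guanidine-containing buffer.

The diselenide makes me pause, because it causes trouble when a two-state CD free energy is read as a gain for the entire fold. That reading predicts considerably more slowing of core hydrogen exchange than occurs. If I were claiming global stabilization, I would need matched exchange measurements too.

But the group is asking which sample keeps its helices at the highest guanidine concentration. CD midpoints measure exactly that, and the order holds whether or not the core opens together with the helices. Exchange data would not change the choice.

I'll use one buffer, pH and protein concentration throughout, make every series from the same guanidine stock, and allow the samples to equilibrate. After subtracting blanks, I'll establish the baselines on both sides of each transition and find the concentration where the signal lies halfway between them. Repeat titrations will tell me whether close midpoints should count as a tie. Then I'll send the list from highest midpoint to lowest and recommend the top sample.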